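An enzymologist would naturally assume that disabling a proofreading site leaves a distant catalytic site alone. Yet in some enzymes that load isoleucine onto transfer RNA, the standard proofreading mutation also slows loading severalfold, for unknown reasons. The slowdown can be mistaken for a consequence of lost proofreading.

Similarly, a mutation used to separate the gene regulator YAP from one partner, TEAD, weakens its association with another, SRF. Responses that need SRF are then credited to TEAD. These cases need not share a mechanism, but both charge two losses to one function.

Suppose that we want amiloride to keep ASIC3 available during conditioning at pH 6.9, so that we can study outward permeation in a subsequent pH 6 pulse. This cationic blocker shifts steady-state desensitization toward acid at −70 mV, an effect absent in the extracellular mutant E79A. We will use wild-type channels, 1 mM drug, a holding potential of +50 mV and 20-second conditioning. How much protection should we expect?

A forecast based on E79A assumes that it removes only a binding site. That site would lie outside the membrane field, so protection should survive depolarization. But like the enzyme and YAP mutants, E79A has another defect: its drug-free desensitization is displaced. Crediting everything to binding would lead us to overestimate protection.

The size of the error has to come from measurement. The shift is roughly half a pH unit at −70 mV but only about 0.1 at +50 mV, probably because the drug is expelled from the pore. Expect a midpoint near 7.0, leaving most channels desensitized. Slowed current decay persists at positive voltage and is no evidence of protection. Measure availability itself at both voltages, with and without drug, sampling every 0.05–0.1 unit around pH 7.1, and choose the conditioning pH from those curves.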